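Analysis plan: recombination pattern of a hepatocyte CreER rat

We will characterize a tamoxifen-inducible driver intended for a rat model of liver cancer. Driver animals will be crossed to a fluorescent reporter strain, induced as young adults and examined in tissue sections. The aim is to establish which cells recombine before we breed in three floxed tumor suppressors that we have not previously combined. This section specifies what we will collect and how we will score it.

Scoring will include a deliberate search for labeled endothelium. Hepatocyte markers will measure efficiency in the target, but could leave a rare second lineage unrecognized.

The precedent comes from mice. One GFAP-CreER line is active in rare skin endothelial cells, and deleting Pten, Trp53 and Ptpn12 with it gives angiosarcoma in nearly all animals. Deleting only Pten and Trp53 gives no cutaneous vascular lesions. Neither sparse labeling nor an uneventful earlier cross therefore excludes a tumor source. For our rat driver, endothelial activity is a risk to check.

1. We will induce reporter rats at the age and dose planned for the tumor cohort, and process uninduced and Cre-negative controls alongside them.
2. We will collect liver, skin and other tissues, sampling several sites in several animals.
3. Sections will be co-stained for the endothelial marker CD31. We will start from a setup that works in Rosa-tdTomato mice, with 12 µm frozen sections and anti-CD31 at 1:100 with tyramide amplification, and adjust it for an antibody validated in rat.
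4. The scorer will locate CD31-positive vessels first and then search them for reporter. Confocal stacks will distinguish labeled endothelium from adjacent cells.
5. We will record the number of endothelial cells examined, N. If none is labeled, we will report a 95% upper bound of roughly 3/N, assuming independent labeling. For 3,000 cells this is 0.1%, which is a detection limit for those sites and that regimen and does not establish safety.

Endothelial labeling that is absent from Cre-negative rats will mean that the driver reaches this lineage. Labeling in uninduced rats as well will mean that it does so without tamoxifen. Whether tumors follow depends on the genes deleted.

If even a few endothelial cells recombine, we will treat them as a possible tumor source, inspect the cohort for dark skin lesions and look for internal tumors at every necropsy.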